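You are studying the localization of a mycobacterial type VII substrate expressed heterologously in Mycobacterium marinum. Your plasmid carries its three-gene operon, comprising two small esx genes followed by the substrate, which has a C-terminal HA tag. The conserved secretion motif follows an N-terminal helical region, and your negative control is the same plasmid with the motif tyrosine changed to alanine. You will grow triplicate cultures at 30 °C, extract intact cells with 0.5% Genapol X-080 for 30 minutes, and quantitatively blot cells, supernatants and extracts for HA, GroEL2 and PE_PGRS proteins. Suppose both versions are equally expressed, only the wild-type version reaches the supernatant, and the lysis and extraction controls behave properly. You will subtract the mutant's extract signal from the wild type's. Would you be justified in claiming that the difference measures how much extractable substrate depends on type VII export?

Subtracting the mutant treats everything in its extract as material that got there without type VII export. I need that to be true of the extract itself, since release into the medium and delivery to the cell envelope are different outcomes.

Equal expression rules out a simple shortage of mutant protein. Well-behaved GroEL2 makes substantial lysis unlikely, and comparable PE_PGRS recovery shows that the detergent worked similarly and that the mutant has not generally blocked their export. I can therefore trust the signals as measurements of extractable HA protein. None of these controls tells me how the mutant protein became extractable.

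Does changing the tyrosine abolish export? Its absence from the supernatant shows that the residue is needed for release. But type VII substrates commonly travel as complexes of helical proteins, and my plasmid also supplies two intact Esx proteins, which are likely partners and may carry secretion signals of their own. They could bring the altered substrate to the machinery and allow it to reach the envelope, even if it is never released. That would give exactly the supernatant result and clean controls I am supposing.

If so, I would be subtracting real export. With 100 units in the wild-type extract and 80 in the mutant's, I would attribute 20 to type VII secretion when all 100 might depend on it. Equal signals would suggest no dependence at all. Alternatively, those 80 units could be unexported protein that Genapol removes from the membrane without freeing GroEL2. My blots cannot distinguish these readings. A nearly empty mutant extract would largely remove the ambiguity, but nothing given guarantees one.

I would not claim that the difference measures export-dependent substrate. I am sure that the assumption is untested, though unsure whether the mutant really is exported. I will report the difference as the effect of the tyrosine substitution on extractable protein, and reserve the stronger claim until I have compared both constructs in a host with the responsible ESX machinery disabled.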